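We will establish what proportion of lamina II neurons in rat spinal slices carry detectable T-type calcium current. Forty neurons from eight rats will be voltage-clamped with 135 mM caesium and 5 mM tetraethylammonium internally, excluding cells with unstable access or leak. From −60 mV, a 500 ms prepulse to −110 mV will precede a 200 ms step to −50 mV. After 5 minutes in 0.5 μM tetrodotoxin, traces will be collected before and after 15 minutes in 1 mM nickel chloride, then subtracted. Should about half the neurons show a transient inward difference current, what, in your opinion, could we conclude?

I first ask what differs between the two sets of traces, since everything that changes ends up in the subtraction. Nickel at 1 mM will block all three T-type isoforms, but it also blocks high-voltage-activated calcium channels. To create false positives, those would have to carry a measurable transient current at −50 mV. Most barely open there. Some R-type or low-threshold L-type current might contribute, especially in poorly clamped dendrites, but I would expect it to affect amplitudes slightly rather than mimic a T-type transient in half the cells.

The traces also differ by 15 minutes of recording, so I wonder whether the background really cancels. Unstable access and leak are excluded, and sodium channels are blocked in both sets. Five minutes of tetrodotoxin is normally adequate with ordinary slice perfusion, and any last sodium transient would be much faster than a T-type current. Calcium-current rundown could enter the difference, but it cannot create an inward current that was absent at the start.

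Then I consider A-type potassium current, which the prepulse also primes and whose gating nickel can shift. Internal caesium and tetraethylammonium should leave little of it. Moreover, if nickel or continued dialysis reduced the remainder, the before-minus-after difference would be outward. That might hide a very small T-type current, but would not manufacture one.

I would therefore conclude that about half of the sampled lamina II neurons carry detectable T-type current under these conditions, provided the transient has the usual decay over tens of milliseconds. With 20 of 40 cells, the 95% interval is roughly 35–65%, somewhat wider if the rats differ. The result would not identify the Cav3 isoform, and negative cells could still have small or distal currents, but the proportion stands as the measure you set out to obtain.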